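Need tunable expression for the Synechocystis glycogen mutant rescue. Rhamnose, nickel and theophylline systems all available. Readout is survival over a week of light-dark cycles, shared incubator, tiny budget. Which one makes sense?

I'd use rhamnose. In Synechocystis it gives low background and a graded, sustained response, and the sugar is neither toxic at working levels nor used for growth. That matters here, because an inducer that fed or stressed the cells would alter dark survival by itself. It's also cheap at this scale. Make sure the construct includes rhaS, which the promoter needs.

Start with 0, 0.05, 0.2 and 1 mg/ml filter-sterilised L-rhamnose in glucose-free BG-11. Grow the starters in continuous light, where glycogen mutants cope best, and induce two days before cycling so they enter the first night with reserves. One dose should cover the week. Run wild type and the empty-vector mutant with no rhamnose and with the top dose, using three independent cultures throughout, and confirm first that the mutant is fully segregated.

Dilute everything to OD730 about 0.1 and use 12 hours light, 12 hours dark at 30 °C and roughly 50 µmol photons/m²/s. On days 0, 3 and 7, at the same point in the cycle, spot tenfold dilutions on BG-11 and recover in continuous light. Count colonies, because OD includes dead cells. In a shared incubator, rotate flask positions, replace evaporated water and check that nobody's lights interrupt your night. A loose, ventilated lightproof box solves that cheaply. Freeze pellets at dusk too, so you can relate survival to glycogen content.

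Theophylline is my second choice, and is better if you want to keep the native promoter and control translation. Try 0.1 to 1 mM, checking for leak and for growth effects on the controls. Nickel is tightly regulated and useful for short inductions, but a week of metal stress could distort survival in an already fragile mutant.

If the uninduced rhamnose strain already survives, a little enzyme is probably enough, so weaken the ribosome binding site. If even the top dose fails, test a native-promoter copy to establish that the gene can rescue at all.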